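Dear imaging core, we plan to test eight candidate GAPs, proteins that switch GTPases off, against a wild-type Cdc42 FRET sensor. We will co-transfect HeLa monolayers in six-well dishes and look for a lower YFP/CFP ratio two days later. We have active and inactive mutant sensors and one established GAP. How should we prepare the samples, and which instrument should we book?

The instrument decides whether your cells must be lifted just before you measure their signalling. Living material reacts quickly to disturbance, so preparation can erase the activity you came to record. In isolated chick retina, merely cutting a corner can launch a wave that suppresses light responses throughout the piece, probably through slight injury.

Your disturbance would be trypsinization. In HEK293T cells, it takes an overexpressed sensor for the related GTPase TC10 from almost fully active to baseline. For Cdc42 in HeLa this is only a suspicion, but a similar drop would make real GAPs look inert.

Please book the bottom-reading plate reader for a pilot. Compare attached and trypsinized cells, with both mutants and your established GAP in each preparation. Convert the sensor-only ratio R to (R − R_inactive)/(R_active − R_inactive). You want a value near one, which the established GAP lowers. If lifting pushes it towards zero, screen your eight candidates in attached monolayers, and save suspensions for finding activators (GEFs), which need a low start.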